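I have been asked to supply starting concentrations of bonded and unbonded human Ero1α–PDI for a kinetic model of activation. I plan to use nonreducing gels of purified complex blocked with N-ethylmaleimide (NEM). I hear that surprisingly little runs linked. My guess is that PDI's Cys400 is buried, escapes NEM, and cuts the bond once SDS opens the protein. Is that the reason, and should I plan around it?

I should certainly plan around it. Cys400 accounts for most of the unlinked protein: the roughly equimolar complex runs about 15% linked, and C400A brings that to about 90%. Loss during unfolding is the likely route, but burial is still only my guess. The mutation could also be freezing a short-lived bond. Those pictures imply very different starting concentrations, so I need an input that is valid under both.

I'll estimate the partner ratio from a reduced lane. Matching amounts of wild type and C400A will get 20 mM NEM for 10 minutes at room temperature, then nonreducing SDS buffer and 5 minutes at 95°C.

With total complex concentration T and wild-type linked fraction g, the bonded concentration lies between gT and T. The unbonded concentration is the remainder. Entering gT as exact could turn the main species into a minor one. The ratio and mutant percentage belong beside that range, but neither picks a point within it.

I'll run the model across the whole range and put forward the predictions that hold throughout.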